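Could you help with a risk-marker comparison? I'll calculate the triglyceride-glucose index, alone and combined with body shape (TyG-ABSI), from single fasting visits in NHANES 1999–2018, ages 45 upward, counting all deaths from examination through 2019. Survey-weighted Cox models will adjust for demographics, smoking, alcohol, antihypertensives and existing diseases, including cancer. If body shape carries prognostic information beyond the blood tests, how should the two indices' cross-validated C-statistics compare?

TyG-ABSI should have the higher cross-validated C-statistic, probably by a small margin, roughly 0.01 or less in the fully adjusted models.

Multiplying two measures could let one swamp the other, but TyG and ABSI have broadly similar relative spreads, so body shape will contribute substantially to the product. The gain will be modest because age, smoking and existing disease already do most of the work of ranking who dies first. Single-visit measurements add noise, but both indices use the same blood results, so that is unlikely to reverse the order. Compare them in the same participants and folds, and report the paired difference with a confidence interval that respects the survey design.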